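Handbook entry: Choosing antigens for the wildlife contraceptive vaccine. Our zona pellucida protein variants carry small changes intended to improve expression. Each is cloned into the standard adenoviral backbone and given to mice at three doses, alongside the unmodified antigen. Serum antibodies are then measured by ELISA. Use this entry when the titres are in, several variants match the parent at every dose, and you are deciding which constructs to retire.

1. Hold the tied variants. Adenovirus can conceal improvements, perhaps because dilution leaves fewer producing cells, each still making plenty.
2. Pilot the parent as mRNA in lipid nanoparticles, starting at 1.5 µg, prime and boost. Aim above background but well below adenoviral titres, so gains can show.
3. Compare variants with the parent at that dose, using about ten mice each. Retire those whose confidence intervals exclude a useful gain.
4. Keep repeat winners that are no worse in adenovirus. Test contraception directly, because the evidence for masking is thin and comes from another antigen.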